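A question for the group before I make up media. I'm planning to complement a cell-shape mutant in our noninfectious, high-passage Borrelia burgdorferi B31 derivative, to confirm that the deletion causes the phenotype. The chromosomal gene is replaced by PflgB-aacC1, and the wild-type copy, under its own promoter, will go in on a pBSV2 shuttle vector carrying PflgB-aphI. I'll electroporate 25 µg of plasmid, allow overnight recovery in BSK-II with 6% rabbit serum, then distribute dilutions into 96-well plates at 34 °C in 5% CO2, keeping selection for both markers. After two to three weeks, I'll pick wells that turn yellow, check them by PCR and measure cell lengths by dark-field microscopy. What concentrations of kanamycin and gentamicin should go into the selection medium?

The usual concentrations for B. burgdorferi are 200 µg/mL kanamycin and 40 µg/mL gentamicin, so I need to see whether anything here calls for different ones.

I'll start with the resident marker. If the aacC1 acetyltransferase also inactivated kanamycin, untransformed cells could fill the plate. Both drugs are aminoglycosides, so their names alone cannot rule that out. It is an observed property of this cassette, rather than something I could deduce, that aacC1 leaves B. burgdorferi susceptible to kanamycin. The usual dose will therefore stop the untransformed mutant.

Would protection in the opposite direction matter? Every recipient already carries aacC1 and grows in gentamicin, so that drug plays no part in distinguishing transformants. Any extra protection from the incoming aphI changes nothing here. Kanamycin selects for the plasmid, and gentamicin simply maintains selection for the existing deletion marker. Raising the gentamicin would not remove a single class of unwanted recipient.

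The remaining conditions are ordinary ones. Overnight recovery gives aphI time to be expressed, and the usual doses already apply to BSK-II with rabbit serum at 34 °C in CO2. Nothing stated suggests that the shape mutant is unusually sensitive. A yellow well could hold a contaminant or a spontaneous resistant mutant, but the planned PCR and microscopy should catch those.

I would make up the selection medium with final concentrations of 200 µg/mL kanamycin and 40 µg/mL gentamicin, applied after the antibiotic-free recovery, and go ahead as planned.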